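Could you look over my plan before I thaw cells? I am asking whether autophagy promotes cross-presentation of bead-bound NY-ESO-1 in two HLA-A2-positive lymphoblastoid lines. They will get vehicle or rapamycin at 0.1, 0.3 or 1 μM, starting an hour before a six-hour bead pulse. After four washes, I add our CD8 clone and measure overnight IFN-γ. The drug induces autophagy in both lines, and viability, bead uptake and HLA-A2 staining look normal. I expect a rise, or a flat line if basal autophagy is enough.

None of your checks asks whether the treated cells can still stimulate a T cell normally. At these doses, rapamycin can reduce IFN-γ despite thorough washing and reassuring results in all three checks. It can do so even with minimal peptide, which bypasses processing. Prepare for a decline, which your present design could misread as autophagy hindering cross-presentation.

The essential change is to duplicate the entire layout, including vehicle and both lines, using your clone's minimal peptide. Adjust the two antigens until they give comparable responses on the rising parts of their curves. Too much peptide could make suppressed cultures look healthy.

For each run, line and dose, divide treated by vehicle IFN-γ to obtain R. Then take D = ln(R for beads) − ln(R for peptide). Should both responses halve, D would be zero and you would suspect general suppression. Test D itself across runs, remembering that it assumes equal proportional suppression of both arms.

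Use a pilot to choose the log effect d and estimate its between-run standard deviation s. About 8(s/d)² + 2 independent runs give 80% power at two-sided α = 0.05. Work from ln(R) to demonstrate the decline, but from D for your processing question.

To look for carryover, collect medium conditioned by washed, treated cells and add it to your clone with untreated, peptide-loaded presenters. Transferred drug and weakened stimulatory function both remain untested explanations.

Finally, seek agreement from another perturbation, retaining the peptide arm and repeating labelled-bead uptake and HLA-A2 staining. Three hours of starvation is an option, although a bead-only gain could simply reflect greater uptake. A processing claim needs a nonzero D that uptake does not account for.

The expectation of a decline rests on little evidence, so let your pilot verify it for this epitope. A decline alone would leave autophagy's role open.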